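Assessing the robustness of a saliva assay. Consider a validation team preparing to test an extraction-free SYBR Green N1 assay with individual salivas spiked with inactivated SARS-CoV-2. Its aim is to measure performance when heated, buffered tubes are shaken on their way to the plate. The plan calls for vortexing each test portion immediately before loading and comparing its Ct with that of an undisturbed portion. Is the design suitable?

In routine testing, such saliva should rest for at least five minutes and only its supernatant should be used. Mixing at the moment of transfer increases Ct and makes some spiked positives disappear, while settling removes some, though not all, false negatives.

Here, however, disturbance is the condition being measured. Allowing the test portions to settle would remove the very stress the team wants to study, so vortexing is correct. Laboratories differ in their results on this point, which makes a local measurement worthwhile.

Spike a range of salivas at about a million genome copies per mL, then heat, buffer and divide each. Rest the reference portion for five minutes and sample its upper liquid. Vortex the test portion and sample immediately. Use 5 µL with 15 µL of master mix, replicating both on the same plate. Report each saliva separately and retain wells with no Ct, since reproducible delays or dropouts in even a few salivas demonstrate sensitivity to disturbance.

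The team should proceed with the vortexing as designed.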